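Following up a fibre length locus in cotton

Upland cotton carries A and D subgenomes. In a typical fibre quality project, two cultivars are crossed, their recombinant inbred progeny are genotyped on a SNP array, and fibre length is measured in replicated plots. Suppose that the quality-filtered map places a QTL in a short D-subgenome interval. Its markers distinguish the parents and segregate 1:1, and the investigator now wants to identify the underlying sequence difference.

Establish that both cultivars possess the D segment before searching it for variants. Where a segment has been lost, a probe may read the A homoeologue as the alternative allele. The marker then segregates normally, while the specific probes that would expose the loss are discarded for missing data.

Restore those probes and arrange all markers by physical position. Look for adjacent failures shared by one parent and the same half of the progeny, even if a few good markers interrupt them. Score any such block as present or absent and compare fibre length between the classes. Scattered failures point instead to poor DNA or probe mismatches.

Next, Sanger sequence a parental amplicon whose primers fit both homoeologues and enclose bases that differ between them. Mixed peaks show both copies, whereas A bases alone suggest loss of D. Confirm with long-read depth relative to the chromosome mean. Values near zero for D and two for A indicate replacement, and zero and one indicate deletion.

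How often good markers conceal losses is unknown. When neighbouring calls and both depths are normal, proceed with conventional allele comparison.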